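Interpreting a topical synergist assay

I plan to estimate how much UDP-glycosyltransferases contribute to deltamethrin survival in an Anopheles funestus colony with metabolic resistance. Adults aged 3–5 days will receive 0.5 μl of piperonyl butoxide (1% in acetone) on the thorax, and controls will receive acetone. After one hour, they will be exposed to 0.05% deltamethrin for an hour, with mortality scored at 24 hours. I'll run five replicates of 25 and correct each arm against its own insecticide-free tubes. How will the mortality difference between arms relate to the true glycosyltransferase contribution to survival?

The mortality difference will not estimate the glycosyltransferase contribution. Piperonyl butoxide (PBO) is chiefly an inhibitor of cytochrome P450 enzymes, so your assay will mainly measure how much survival depends on P450 activity.

Metabolic pyrethroid resistance in Anopheles funestus is commonly driven by P450s such as CYP6P9a and CYP6P9b. You should therefore expect PBO to raise mortality, possibly to nearly 100%, whether glycosyltransferases matter a great deal or not at all. Attributing that rise to them would probably overstate their role considerably. Glycosyltransferases can conjugate the products of P450 oxidation, so blocking the first step may remove some of their contribution too, but you cannot separate that share from the total. PBO can also inhibit some esterases and increase penetration through the cuticle.

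Your acetone controls and insecticide-free tubes correct for deaths caused by handling, solvent and the synergist itself, and five replicates of 25 should reveal a large difference. None of these changes which enzymes are inhibited.

To address your question, use a glycosyltransferase inhibitor such as sulfinpyrazone or 5-nitrouracil at a dose that is sublethal on its own, keeping the same controls. Selectivity then needs checking, because sulfinpyrazone inhibits some mammalian P450s, and in a colony that relies heavily on P450s, even partial inhibition could produce the extra deaths. Whether it does so in your mosquitoes at your dose requires a test. Measure both activities after treatment, looking for reduced glycosylation with P450 activity preserved. Agreement between two chemically different inhibitors, or with RNAi knockdown of the overexpressed glycosyltransferase genes, would strengthen the attribution.

Keep PBO as a separate arm for the P450 comparison, but do not expect the two effects to add up, since the enzymes may act in the same pathway.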